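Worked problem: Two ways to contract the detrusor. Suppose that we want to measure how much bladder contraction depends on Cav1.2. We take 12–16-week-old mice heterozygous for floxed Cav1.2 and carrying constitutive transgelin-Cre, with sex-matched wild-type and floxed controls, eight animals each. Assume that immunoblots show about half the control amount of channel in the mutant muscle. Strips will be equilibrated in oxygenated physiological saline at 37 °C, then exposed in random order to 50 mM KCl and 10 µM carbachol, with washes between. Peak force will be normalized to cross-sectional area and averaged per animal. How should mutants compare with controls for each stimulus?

KCl depolarizes the muscle and opens Cav1.2 directly. Carbachol acts through M3 receptors, adding store release and calcium sensitization, but in mouse detrusor its contraction also relies heavily on Cav1.2.

Could lifelong loss of one allele let development compensate? The most direct route, upregulating the remaining allele, has not restored the channel, since protein is still halved. Other pathways would have to replace the main calcium source for both responses, and such adaptation would tend to shrink the deficit without creating one. Normalizing to area accounts for altered wall thickness.

Mutants should therefore produce less peak force than both control groups with both KCl and carbachol, though not necessarily half as much.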